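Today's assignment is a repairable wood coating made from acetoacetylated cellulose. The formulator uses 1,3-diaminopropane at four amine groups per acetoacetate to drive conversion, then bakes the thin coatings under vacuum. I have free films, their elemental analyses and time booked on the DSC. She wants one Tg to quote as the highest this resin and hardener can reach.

One feed would suffice if baking converted all pendant amines into crosslinks by transamination, making Tg level off. But three spacer atoms plus three gives a six-membered ring. A dangling diaminopropane can probably close onto its own enamine, forming an aminal that uses up an acetoacetate without bridging chains. Thin films and vacuum won't reliably undo that, so her coating may lie well past the Tg maximum.

What I need most is a feed series. I'll prepare 1.0, 1.2, 1.5, 2.0 and 2.5 amines per acetoacetate alongside her 4, bake them identically, and record each Tg and its width. A long ether diamine will be my control, and it should plateau.

I'll also take infrared spectra before and after baking. An ester band returning near 1739 cm⁻¹ with one near 1238 would suggest aminal, whereas unreacted acetoacetate should also show ketone near 1714. Nitrogen analysis counts rings and bridges alike, so I'll compare swelling instead. The evidence for this mechanism comes from a different polymer, so I must locate our maximum myself.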